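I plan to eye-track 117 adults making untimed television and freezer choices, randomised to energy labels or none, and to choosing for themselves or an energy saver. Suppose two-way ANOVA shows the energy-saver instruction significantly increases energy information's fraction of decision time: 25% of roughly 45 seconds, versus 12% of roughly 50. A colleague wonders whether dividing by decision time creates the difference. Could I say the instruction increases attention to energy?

The natural reading is that the instruction draws attention to energy information, and random assignment supports treating that as causal.

Your colleague's explanation would hold if both groups looked at energy information for about the same time, while one finished much sooner. To turn 12% into 25% that way, decision time would have to fall from 50 seconds to about 24. It only falls to 45, which would lift 12% to about 13%, accounting for roughly one point of a thirteen-point difference.

Converting back to seconds tells the same story. The energy-saver group spends roughly 11 seconds on energy information, against roughly 6 in the other group. Multiplying group averages is approximate, but they are looking nearly twice as long despite deciding slightly faster.

So yes, you can say that the instruction increases visual attention to energy information. Report the viewing times alongside the proportions, and readers will see that the increase holds in both.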